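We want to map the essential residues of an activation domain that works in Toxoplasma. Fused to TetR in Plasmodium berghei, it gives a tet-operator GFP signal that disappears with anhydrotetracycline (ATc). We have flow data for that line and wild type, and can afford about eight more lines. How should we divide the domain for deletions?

Most people would start trimming from both ends and keep whatever still responds to ATc. However, TetR alone can give repressible expression in P. berghei, so every deletion might pass even if the domain does nothing there, whatever it does in Toxoplasma.

First compare the intact fusion with TetR alone, using single copies with matching locus, promoters, reporter and protein levels. From untreated schizont means, calculate (fusion − wild type) / (TetR-only − wild type). Make deletions only if this significantly exceeds one across independent experiments, and score each by how much of the excess it retains.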